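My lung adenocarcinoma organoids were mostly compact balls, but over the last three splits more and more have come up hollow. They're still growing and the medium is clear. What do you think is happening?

My best bet is that normal airway organoids are taking over. They often come along with the resection and outgrow lung adenocarcinoma in airway-type medium, so a rising share of hollow structures with each split is typical. Some adenocarcinomas do form lumens, though, so shape alone won't settle it.

Look first at high magnification. Beating cilia or swirling debris inside a tidy wall strongly suggest normal airway. Then pick 20 or so of each type separately and test for the patient's known mutation, alongside early-passage DNA. If the compact ones carry it and the hollow ones don't, you have your answer. Without a known mutation, use shallow copy number sequencing or stain sections for an outer p63/KRT5-positive basal layer, which marks airway organoids. Normal organoids can also be solid, so check both types. STR typing won't reliably separate them.

If it is overgrowth, thaw your earliest vial or hand-pick the confirmed tumour type for two or three passages. For a TP53-mutant tumour, 5 to 10 µM Nutlin-3a for one to two weeks removes normal cells, but it will also suppress a TP53 wild-type tumour. With an EGFR or KRAS driver, try withdrawing FGF7, FGF10 and any EGF. Keep an unselected well as insurance.

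If both types carry the mutation at similar levels, you are probably seeing a change in differentiation or an expanding subclone. Check whether a new matrix lot or growth factor batch arrived three splits ago, and compare old and new reagents on an early vial. If that makes no difference, bank the two types separately and compare them with the original histology.

Freeze some now and pick out compact organoids before the next split, since each bulk passage may dilute them further. If no tumour remains, rederive from frozen tissue or, where available, an effusion or metastasis outside the lung, which avoids airway contamination.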